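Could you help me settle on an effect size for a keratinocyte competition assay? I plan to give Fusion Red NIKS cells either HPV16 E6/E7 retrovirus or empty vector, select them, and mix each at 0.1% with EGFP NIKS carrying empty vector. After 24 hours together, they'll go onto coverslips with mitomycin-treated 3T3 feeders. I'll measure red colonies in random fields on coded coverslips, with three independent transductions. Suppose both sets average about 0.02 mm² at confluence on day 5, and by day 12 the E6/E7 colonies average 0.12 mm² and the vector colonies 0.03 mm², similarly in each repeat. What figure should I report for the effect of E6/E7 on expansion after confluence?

I picture a red cell being selected, spending a day among green cells, then being detached and settling among feeders. Could it still be recovering when the comparison starts? Vector cells take the same journey, and both make equal colonies by day 5. Any lingering handicap would have to appear only afterwards and be severalfold, which seems unlikely.

At 0.1%, the cell's neighbours are almost all green, so mergers with other red colonies should be rare. From day 5 its descendants are hemmed in and must displace neighbours to gain ground, which is exactly the state of interest. Could they simply flatten? They would need four times the footprint per cell, which I find implausible in a crowded sheet, although I would still describe the result as area rather than cell number.

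The E6/E7 colonies expand from 0.02 to 0.12 mm², or sixfold, while vector colonies expand from 0.02 to 0.03 mm², or 1.5-fold. I would report a fourfold greater expansion in mean colony area with E6/E7 between days 5 and 12, calculating that ratio for each transduction and giving the geometric mean with its confidence interval.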